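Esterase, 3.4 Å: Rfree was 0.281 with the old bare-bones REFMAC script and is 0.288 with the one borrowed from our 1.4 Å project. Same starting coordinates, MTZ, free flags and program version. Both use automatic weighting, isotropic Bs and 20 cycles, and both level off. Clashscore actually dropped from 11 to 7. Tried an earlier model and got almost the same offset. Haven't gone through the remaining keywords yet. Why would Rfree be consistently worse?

My best bet is that the borrowed script adds riding hydrogens. They relieve clashes, but in REFMAC at resolutions worse than 3 Å they tend to raise Rfree by around 0.005 despite adding no parameters, which fits both your changes. The reason isn't clear, and the effect may vary between versions.

Check MAKE HYDR in both logs first, and rerun the borrowed script with MAKE HYDROGEN NO, changing nothing else. If both Rfree and clashscore go back, you have your answer. If not, match any VDW settings to the old log, since tighter contact restraints could do the same.

If the offset remains, compare the other keywords and the settings echoed in both logs, then run each script for zero cycles on the same coordinates. If the offset is already there, look at scaling, solvent or reflection selection. If it only develops during refinement, look at restraints.

Next come SCALE and SOLVENT. Babinet versus simple scaling, or mask parameters tuned for the other crystal, matter more at low resolution, so restore the defaults. Also look for an inherited resolution cutoff or different column labels, and confirm that the reflection counts match, since otherwise the two Rfree values aren't comparable.

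After that, check for loosened B-factor restraints, which suit 1.4 Å data but overfit here. The sign is a lower Rwork with a wider gap, and the fix is to remove the BFAC line. Automatic weighting can also settle on different values, so compare the final weights and bond RMSDs. If nothing stands out, move half the differing keywords across at a time.

For the real refinement, I'd take the old script with MAKE HYDROGEN NO, automatic weighting and local NCS if you have multiple copies. Run 40 cycles with ProSMART restraints from a high-resolution homologue, then 20 with jelly body (sigma 0.01) instead, to relax the model into your data. If clashes persist, run with and without hydrogens and judge by maps and MolProbity alongside Rfree. A difference of 0.007 is small and can be a fair price for better packing.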